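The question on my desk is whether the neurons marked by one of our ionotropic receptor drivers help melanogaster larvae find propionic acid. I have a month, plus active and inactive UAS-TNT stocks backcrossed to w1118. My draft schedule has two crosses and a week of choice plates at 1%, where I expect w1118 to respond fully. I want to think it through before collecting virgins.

The weak point is that I'm choosing the dose for w1118, while my conclusion will rest on transgenic larvae. At 1%, even backcrossed controls can lose enough attraction to look silenced. If the active TNT stock is responsible, my two crosses would hand me a false positive. It could instead be background or batch, but I need the same controls regardless.

That makes four crosses, with each TNT stock going to both the driver and w1118. My first larvae will go toward comparing the three controls with w1118 on the same day. If they match, 1% stays. Otherwise I'll work upward to the lowest dose that clearly draws all three, including 5% in the series because it is known to be usable.

Then come about 80 plates, 20 per genotype, with 50 foraging third instars each and every genotype in every session. I'll calculate (odor − solvent)/(odor + solvent) and follow ANOVA with post-hoc tests. A positive result requires silenced larvae to score below both driverless active TNT and driver with inactive TNT. I'll collect enough virgins for all four crosses.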